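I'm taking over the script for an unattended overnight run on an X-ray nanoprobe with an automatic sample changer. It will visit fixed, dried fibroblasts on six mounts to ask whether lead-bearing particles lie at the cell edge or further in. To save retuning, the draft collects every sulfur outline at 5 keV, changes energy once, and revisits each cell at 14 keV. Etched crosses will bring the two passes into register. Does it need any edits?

I want to swap the passes. As drafted, every particle would be located after its cell had been through a 5 keV scan, during which fixed, dried cells can appear to shrink. A particle riding on a retreating edge could land inside the earlier outline, and the crosses would correct only the remounting shift.

The effect is known in glutaraldehyde-fixed, hexamethyldisilazane-dried HeLa cells on sapphire under a beam about 2 µm wide. Experience differs from lab to lab, so I have to check fibroblasts on this instrument. Before the queue starts, I'll compare on-stage pictures of scanned spares and unscanned neighbours, taken before and after mapping. If the neighbours also contract, I'll let the mounts equilibrate there and try again.

Running lead first is a workable precaution without a demonstrated advantage, and it still needs just one energy change. The later outline could contract anyway, so I'll script pictures of each cell and flag edge calls wherever size changes. The queue will run all the 14 keV maps, then all the 5 keV maps.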